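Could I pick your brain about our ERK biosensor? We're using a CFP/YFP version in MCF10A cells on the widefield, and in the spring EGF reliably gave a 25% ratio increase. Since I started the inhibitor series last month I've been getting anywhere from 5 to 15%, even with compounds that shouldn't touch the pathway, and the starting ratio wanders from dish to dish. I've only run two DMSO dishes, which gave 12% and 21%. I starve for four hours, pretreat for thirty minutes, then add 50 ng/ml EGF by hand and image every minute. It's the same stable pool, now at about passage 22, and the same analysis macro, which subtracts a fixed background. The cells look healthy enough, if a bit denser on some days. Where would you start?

I'd start with the controls, because DMSO dishes giving 12% and 21% suggest the assay is varying even without inhibitors. My first suspect is cell density, since crowded MCF10A cells respond less to EGF and their basal ERK activity varies with confluence.

Before running anything, though, reanalyse a few spring and recent movies, subtracting a cell-free background measured in each channel and frame. A fixed value shifts the starting ratio and distorts the response whenever the medium, lamp or sensor brightness changes. If the results tighten, fix the macro. Compare raw intensities too, since a dimmer pool makes this error worse, and a raised background with particular compounds suggests they fluoresce. You can confirm that on parental cells.

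Next, seed counted cells to reach roughly 50% and 90% confluence, comparing your current pool with an early vial, with three DMSO dishes each. If only the dense dishes respond poorly, standardise the seeding number and time. If passage 22 is worse at both densities, switch to early stocks or sort for cells with both colours. Pools can silence the sensor or become enriched for cells that have lost one fluorophore through recombination.

Use a fresh EGF aliquot for that experiment, with a couple of extra dishes given your current stock to see whether it has faded. Wash twice before starving, because leftover serum and EGF raise the baseline and shrink the response. Add EGF in a generous, prewarmed volume, such as 200 µl of 500 ng/ml into 1.8 ml, so it mixes reproducibly, and keep DMSO constant at 0.1% or less.

If responses stay low, blot for phospho-ERK before and ten minutes after EGF. Strong induction points to the sensor or imaging, while weak induction points to the cells or stimulus.

Once you're back near 25%, repeat the series with DMSO dishes at the start and end of each session and a MEK inhibitor control, such as 100 nM trametinib. Express each response relative to that day's DMSO.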